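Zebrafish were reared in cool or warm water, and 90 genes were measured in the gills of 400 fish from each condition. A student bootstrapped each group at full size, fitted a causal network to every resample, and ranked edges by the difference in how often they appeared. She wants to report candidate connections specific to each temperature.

**1. What would a hasty verdict get wrong?**

It might blame her differences on sample size. That problem arises when a larger group reveals weak shared edges that a smaller group misses. Both of hers contain 400 fish.

**2. Should either group be subsampled?**

No. Subsampling a larger group is useful when seeking edges unique to a smaller one, and here the sizes already match.

**3. How should she proceed?**

She should keep her full-size bootstraps, ranking cool-only candidates by f(cool) − f(warm) and warm-only candidates by the reverse, where f is edge frequency.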